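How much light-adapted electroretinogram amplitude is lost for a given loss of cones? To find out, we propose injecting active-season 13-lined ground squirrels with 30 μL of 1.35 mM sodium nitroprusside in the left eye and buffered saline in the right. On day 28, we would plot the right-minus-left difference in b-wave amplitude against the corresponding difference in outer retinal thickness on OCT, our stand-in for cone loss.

Each final amplitude is a starting value minus a loss. If both eyes start at A, then:

right − left = (A − right loss) − (A − left loss) = left loss − right loss.

Thickness follows the same algebra. The plot therefore shows true losses only if the right eye loses nothing. Yet under these conditions, saline-injected fellow eyes suffer structural damage about half the time, for reasons not fully understood. An animal with equally severe losses in both eyes would land at the origin, beside an unaffected one.

Recovering two losses requires two starting measurements:

1. Record electroretinograms and OCT from both eyes before dosing.
2. Repeat them on day 28 under identical conditions, averaging thickness over several registered sites to capture patchy lesions.
3. For each eye and measure, calculate loss = 1 − final/baseline.
4. Follow separate animals randomized to vehicle alone, to estimate injection effects and drift between sessions.

Plot each eye's amplitude loss against its own thickness loss, including the right eyes as outcomes, and fit the relationship with animal as a random effect.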